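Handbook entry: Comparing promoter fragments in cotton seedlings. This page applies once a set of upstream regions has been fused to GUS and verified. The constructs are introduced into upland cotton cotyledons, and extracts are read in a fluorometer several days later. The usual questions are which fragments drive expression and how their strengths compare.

1. Select one Agrobacterium strain for the whole set, starting with LBA4404 if any fragment may be faint. Defaulting to GV3101 can forfeit about nine tenths of the signal, hiding weak promoters. For stress regulation, choose EHA105, which retains about a quarter of LBA4404's signal and triggers less wound-responsive transcription. These estimates are thinly supported, so verify them with your full-length construct.
2. Suspend cells at OD600 0.8–1.0 in half-strength MS, pH 5.8, with 3% sucrose and 165 µM acetosyringone to induce DNA transfer.
3. Degas briefly and add 0.01% Tween 20, which aids expression without extra wound response. Silwet L-77 increases both. The additives are tuned for EHA105 and need confirming with LBA4404.
4. Pilot harvests on days three to five to find when your weakest fragment best clears background in healthy tissue.
5. Assay three or more seedlings per construct, using intron-containing GUS to exclude bacterial activity. Subtract a same-strain promoterless control.
6. Compare GhWRKY40, normalized to GhUBQ7, with untreated seedlings. Retest deletions that remove defense motifs under milder conditions, because infection may explain the difference.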